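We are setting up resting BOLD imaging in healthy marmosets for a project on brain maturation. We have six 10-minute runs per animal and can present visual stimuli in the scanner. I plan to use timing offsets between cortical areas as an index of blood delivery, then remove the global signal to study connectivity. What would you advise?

Treat those offsets provisionally as differences in local hemodynamic response timing. In humans, response timing varies by seconds and arterial arrival by only about half a second, so even simultaneous input can resemble delayed delivery. Network signals carry similar lags, so removing the global signal will probably leave them in your connectivity data. Human findings are mixed and marmosets may differ, so check directly. Present a wide-field checkerboard, map lags against the activated region's mean, and correlate that map with the resting one. A match shows that the pattern needs no traveling signal.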